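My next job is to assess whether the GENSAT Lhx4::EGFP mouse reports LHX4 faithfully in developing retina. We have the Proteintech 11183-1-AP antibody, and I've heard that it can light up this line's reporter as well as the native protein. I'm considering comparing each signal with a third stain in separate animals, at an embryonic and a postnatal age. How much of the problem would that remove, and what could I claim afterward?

Normally I would count cells positive for both GFP and LHX4, but here that is circular. This line makes GFP fused to a short piece of LHX4, and the fusion causes staining with this antibody. The retained piece is the most likely binding site, though binding to the linker or GFP would spoil the count equally.

An independent cell-type marker takes that circularity out entirely, because I will score LHX4 only in animals without the fusion. What it cannot give me is evidence about individual cells. My procedure will be as follows.

1. I'll sequence our colony's junction using primers in the 5′ untranslated region and GFP, and compare the retained residues with the immunogen.
2. I'll stain transgenic and nontransgenic retinas together without anti-GFP. Higher gain may reveal native staining beside the bright fusion.
3. I'll choose a marker, M, and account for any other retinal cell types it labels.
4. I'll stain nontransgenics for M and LHX4, and age-matched transgenics for M and GFP.
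5. Taking X as LHX4 or GFP, I'll calculate composition, N(X+ and M+)/N(X+), and coverage, N(X+ and M+)/N(M+).
6. I'll compare both fractions at both ages, ideally chosen to span a change in native expression.

Making a fusion doesn't make a reporter unfaithful, and the fractions can agree within about five percentage points. That gap would not be a per-cell error rate, however. The animals and stains differ, and two sets of cells can give identical fractions while having different members.

The comparison is workable, though it hasn't been shown to beat other independent readouts. If we need cell-by-cell evidence, I would first try an antibody or in situ probe against a region absent from the transgene product.

I'll go ahead with the marker and limit my claim to whether the populations agree.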